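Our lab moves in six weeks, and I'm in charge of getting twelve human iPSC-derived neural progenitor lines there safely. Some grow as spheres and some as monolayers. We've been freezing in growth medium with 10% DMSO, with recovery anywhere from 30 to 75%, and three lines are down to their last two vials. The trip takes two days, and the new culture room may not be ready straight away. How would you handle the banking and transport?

I'd ship everything frozen in two separate liquid nitrogen dry shippers, leaving a third set with a neighboring lab until all twelve lines have recovered.

1. This week, thaw one vial of each scarce line, unless it is already growing, and keep the other untouched. Book the shippers and confirm nitrogen storage at the destination, independent of the culture room.
2. Aim for six to ten vials per line by week four, with mycoplasma and identity testing.
3. Freeze healthy, growing cultures. Use Accutase on monolayers, and dissociate spheres or freeze them small, two or three days after passage. Large spheres freeze poorly and may explain your variable recovery.
4. Use 2 to 3 million cells per mL in cold CryoStor CS10. Cool at 1°C per minute to −80°C and transfer to nitrogen the next day. Your current medium is reasonable for lines that recover well.
5. Test thaw every batch by week five, plating densely with 10 µM Y-27632 for 24 hours. Judge growth at two to three days, since immediate viability flatters recovery.
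6. Charge the shippers for at least 24 hours, add temperature loggers and divide every line between them. Most hold for ten days or more if kept upright, but check yours.

Replenished dry ice is an acceptable fallback for two days. Bring your current medium and coating lots, and try the new incubators with a well-stocked line first.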